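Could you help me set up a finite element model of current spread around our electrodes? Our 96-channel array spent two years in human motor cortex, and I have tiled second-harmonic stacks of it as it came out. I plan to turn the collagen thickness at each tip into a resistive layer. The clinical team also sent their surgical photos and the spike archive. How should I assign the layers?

Your model needs the tissue that surrounded each tip in the brain. Some of your collagen could be pia picked up on the way out, which would give you resistive layers that never existed there. I would proceed as follows.

1. Draw the vessel paths visible from the tip side and mirror the drawing.
2. Locate the grid on the photo of the untouched cortex, using the placement photo, and superimpose the drawing. Shared paths indicate native pia. Evidence for this check is sparse, so make sure incorrect positions and angles agree less well.
3. Open the archive for those channels. Large spikes through the last sessions argue that the tips were in cortex and acquired pia at explant. Poor signals leave failed penetration or gradual lifting possible, but unproven.
4. Leave pial thickness out of the scar layers. Assign layers where separate evidence suggests growth, such as cellular collagen without clear vessels extending from the base. Both tissues can occur together.
5. Run the model with and without unresolved electrodes.

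If you cannot see vessels, treat the layers as assumptions, because the tissue's origin and former position are undetermined.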